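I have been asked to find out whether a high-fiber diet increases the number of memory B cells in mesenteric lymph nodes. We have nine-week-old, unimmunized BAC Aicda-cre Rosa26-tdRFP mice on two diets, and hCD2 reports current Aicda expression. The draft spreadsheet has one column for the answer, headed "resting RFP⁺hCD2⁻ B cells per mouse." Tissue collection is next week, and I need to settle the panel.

Before I fill that column, I need to know when these cells turned red. Developing B cells can make enough Cre to flip a sensitive reporter without ever staining for hCD2. They then mature, lose CD93 and circulate through lymph nodes as red naive cells. Gating out transitional cells leaves them all in my count, where they could swamp a diet effect.

I will therefore work in this order.

First, I will take each animal's spleen too, and measure the labeled fraction of T2 cells, b, and of mature non-germinal-center cells, f. The ratio b/f roughly gives the share of mature labeling owed to development, provided labeling is stable and labeled cells survive equally well. If it approaches one, color alone says almost nothing about memory. Labs disagree about this background, and I am extending splenic reasoning to nodes, so I will calculate f for both tissues on both diets.

Second, I will gate live singlets that are CD19⁺B220⁺CD138⁻, dumping CD3 because some T cells are red. I will narrow to CD93⁻CD43⁻, then CD38⁺GL7⁻, then RFP⁺hCD2⁻. That is only my parent gate.

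Third, and most important, I will demand separate evidence of memory. Switched cells must be IgM⁻IgD⁻, confirmed with IgG or IgA staining. IgM⁺ cells get their own column, and only if they lack a marginal zone phenotype and express CD73, CD80 or PD-L2. I will state that this misses marker-negative memory.

Fourth, I will sort both subsets for validation, pooling mice within a diet if cells are scarce and leaving the gates tight.

Finally, I will compare their JH4 introns with those of unlabeled naive and germinal center cells. I want the fraction of sequences mutated, since a few heavily mutated ones can lift an average. Even that will show only enrichment, so I will make no purity claim.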